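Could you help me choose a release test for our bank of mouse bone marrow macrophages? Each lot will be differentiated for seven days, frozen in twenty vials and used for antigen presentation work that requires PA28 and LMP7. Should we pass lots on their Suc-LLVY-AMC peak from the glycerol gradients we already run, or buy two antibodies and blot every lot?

Ask whether a bad lot could pass. A test of overall function can miss an absent part whenever the remaining machinery keeps that function going.

Here, macrophages lacking PA28 can retain nearly all their peak activity, perhaps thanks to 19S caps. Those lacking LMP7 build cores with β5, and there is an unexplained conflict over whether cleavage then drops, stays level or increases. You might release exactly the lots that your users need you to reject.

Buy the antibodies, because cleavage is an unreliable guide to either protein. Probe unfractionated lysate from every lot for PA28β and LMP7, beside an equal load of a reference lot. Labs don't all see the same behaviour, so before giving activity any role in release, put wild-type cells and both knockouts through your gradients. Base any limit on how far they separate relative to replicate variation.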